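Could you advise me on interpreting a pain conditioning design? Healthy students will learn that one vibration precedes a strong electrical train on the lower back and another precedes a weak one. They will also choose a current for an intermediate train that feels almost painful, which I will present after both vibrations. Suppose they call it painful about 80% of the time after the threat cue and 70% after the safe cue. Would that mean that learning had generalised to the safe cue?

Those figures would not establish generalisation. In this design, a train that people set just under their own threshold is ordinarily reported as painful on about three quarters of test presentations, averaged over the cues. Learning that spreads to both cues is one candidate explanation, but so are sensitization, changing use of the scale, and losing control over the stimulus. Your percentages cannot separate them.

The evidence for conditioning would be the ten-point gap. Keep the intermediate train identical after both vibrations, subtract each student's safe-cue rate from their threat-cue rate, and test those differences against zero. That comparison still works at this level of overshoot, though a ceiling could compress it.

Before recruiting, rehearse the real session, with the computer delivering intermediate trains among the strong and weak ones. Look for about 50% painful answers across cues, and recount whenever you recalibrate. If the rate is well above that, start by trying a two-pulse train or a lower calibration target. Rehearse again to see whether the change works, and adopt it once the rate holds near half.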